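A pharmacologist would assume that more stimulus makes a clearer test. Yet mouse nerves lacking two ion channels, unresponsive to 10 mM lidocaine, release a signalling peptide at 30 mM. The higher dose recruits another mechanism, so the channels seem unnecessary.

Similarly, inhibitors that lower interferon signalling curb mouse blood stem cell expansion in a polymer-based medium, but seem inert with albumin. Inflammatory cytokines possibly replace the signal, although albumin might bind the drugs. In both cases, test conditions can conceal a real dependence.

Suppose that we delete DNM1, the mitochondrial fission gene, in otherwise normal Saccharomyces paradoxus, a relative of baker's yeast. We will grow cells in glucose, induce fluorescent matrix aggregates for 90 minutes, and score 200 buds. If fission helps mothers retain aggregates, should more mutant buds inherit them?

Not necessarily, since a final tally cannot reveal a substitute mechanism. Here the deletion itself may supply one, as the high dose does in nerves. In baker's yeast, unopposed fusion builds nets that concentrate aggregates, and retention can exceed wild type's. Suspect the same here, making fission look useless.

Check whether aggregates collect in nets, and test fission in dnm1Δ fzo1Δ, which also lacks fusion and stays tubular in baker's yeast. Delete DNM1 first and confirm the shape. Slower clustering with greater inheritance would support a role for remodeling. Add dnm1Δ mgm1Δ, whose matrix is thought to be discontinuous, to probe residual clustering.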